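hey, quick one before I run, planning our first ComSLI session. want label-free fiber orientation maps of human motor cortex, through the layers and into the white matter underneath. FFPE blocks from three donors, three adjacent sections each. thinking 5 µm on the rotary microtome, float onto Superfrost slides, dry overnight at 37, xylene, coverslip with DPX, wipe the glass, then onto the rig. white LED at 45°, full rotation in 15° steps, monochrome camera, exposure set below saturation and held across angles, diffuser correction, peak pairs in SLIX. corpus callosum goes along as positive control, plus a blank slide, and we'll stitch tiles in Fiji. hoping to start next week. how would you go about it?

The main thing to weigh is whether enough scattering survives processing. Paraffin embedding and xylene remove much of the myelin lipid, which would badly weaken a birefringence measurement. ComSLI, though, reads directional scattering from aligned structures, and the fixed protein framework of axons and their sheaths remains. Surviving structure is only half of what is needed, because scattering also requires a refractive index difference around each fiber. DPX is close in index to fixed protein, so a cleared, unstained 5 µm section will be nearly invisible. Your main target is gray matter, which has the least directional signal to spare, and a good corpus callosum map would say little about it. Longer exposure would brighten stray light along with the tissue.

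Does this measurement need the clearing steps at all? They normally prepare for staining and ordinary microscopy, and you are doing neither. Whether wax helps or merely adds background can't be settled by argument. What has been seen experimentally is that sections in paraffin scatter strongly and yield cortical as well as white matter orientations, whereas xylene dewaxing leaves only the white matter clearly above noise. Staining brings back just part of the loss. This rests on limited observations, and the mechanism is unconfirmed.

I would cut, float and dry at 37 °C as you describe, then clean the bare glass and scan in paraffin, with no xylene or DPX. Choose the exposure on a waxed section and hold it across angles. Before any slide is dewaxed, check that the cortex shows peaks paired about 180° apart and orientations that repeat in adjacent sections.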